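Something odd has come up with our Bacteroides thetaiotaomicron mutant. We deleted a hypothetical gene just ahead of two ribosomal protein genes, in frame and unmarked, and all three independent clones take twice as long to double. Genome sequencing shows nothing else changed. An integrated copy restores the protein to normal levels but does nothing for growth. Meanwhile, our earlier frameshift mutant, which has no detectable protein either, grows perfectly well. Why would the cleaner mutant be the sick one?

Your deletion probably removed DNA needed to express the ribosomal protein genes, most likely a promoter inside the hypothetical gene. An in-frame deletion avoids translational polarity but still removes any signals within the coding sequence. The frameshift leaves those intact, and a copy integrated elsewhere can't restore them, which explains both results.

There are three possibilities, in order of likelihood:

1. You removed an internal promoter, so the cells make too little of the ribosomal proteins. Look for transcription start sites within the deleted region in Theta-Base.
2. You removed part of a leader or translation initiation region, reducing mRNA stability or translation. This is more likely if the deletion ends within a few dozen bases of the next start codon. Bacteroides doesn't rely on classic Shine-Dalgarno sequences, so these regions are easy to overlook.
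3. You removed an overlapping small RNA or unannotated gene. This fits only if your complementing fragment doesn't express it, and a larger fragment should then rescue growth.

Start with RT-qPCR of both ribosomal genes in the parent, deletion, complemented and frameshift strains, harvested at the same mid-exponential OD. Include a ribosomal protein gene from a distant operon, because slow growth itself lowers ribosomal gene expression. A selective drop in the deletion and its complement points to lost transcription or stability, and 5' RACE on the parent can locate the transcript's start. Normal RNA levels point toward translation or the third possibility.

The decisive test is to integrate both ribosomal genes under a strong promoter in the deletion strain, using an pNBU2-type vector with an empty-vector control. Restored growth confirms that their shortage is responsible. If that fails, try the whole native region.

For studying the hypothetical protein, use the frameshift mutant, or make a smaller deletion that spares the element. Work from frozen stocks of the slow clones meanwhile, since faster-growing suppressors can quickly take over.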